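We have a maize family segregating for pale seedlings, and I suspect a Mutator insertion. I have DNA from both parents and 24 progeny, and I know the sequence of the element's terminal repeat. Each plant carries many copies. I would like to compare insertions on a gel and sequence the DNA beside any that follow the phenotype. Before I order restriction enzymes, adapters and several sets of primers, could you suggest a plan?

Two PCRs should suffice, without adapters or nesting.

1. Give an outward-facing Mutator primer 26–32 matching bases and a 19-base tail. Make four walking primers from that tail, ten degenerate bases and different GC-rich 3' six-base palindromes.
2. Test each separately at 0.4 µM with 0.2 µM Mutator primer, 35 ng DNA and Taq.
3. Run 20 cycles annealing and extending at 72°C, then just two annealing at 60°C.
4. Dilute 25-fold into 0.4 µM tail primer and run 26 two-step cycles at 72°C.

Expect discrete bands to be junctions. Counting walker sites in maize predicts overwhelming background, but that background needs two inefficient walker primings, whereas a linearly enriched junction needs one. Extra permissive cycles erode this advantage, so never exceed five.

That explanation is inferred and the evidence is narrow, so also run round one with each primer alone and reamplify. If the walker alone gives bands, cut permissive cycles first.

Check progeny bands against the parents, clone those following the phenotype, and confirm that Mutator sequence continues beyond the primer. Some insertions may be missed.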